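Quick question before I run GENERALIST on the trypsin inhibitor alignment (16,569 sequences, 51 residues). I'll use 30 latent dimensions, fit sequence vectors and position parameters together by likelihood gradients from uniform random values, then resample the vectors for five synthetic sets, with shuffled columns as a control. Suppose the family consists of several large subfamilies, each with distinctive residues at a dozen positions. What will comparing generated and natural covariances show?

Subfamilies create covariance because their distinctive residues occur together, and that structure suits GENERALIST well. Positions are independent given a latent vector, but mixing vectors from different subfamilies restores the correlations. Several subfamilies need only a few dimensions, so 30 is ample. Resampling the fitted vectors also preserves the clusters and their proportions.

The fit is nonconvex, so different random starts could give different parameters. To change your result, though, a run would have to miss or merge a large subfamily. Differences at a dozen of 51 positions across thousands of sequences give strong gradients, making that unlikely in a converged fit. Different starts should mostly change the latent coordinates and weak details while leaving the covariances similar. Your five sets will measure sampling noise from one fit.

With a vector for every sequence, some memorization is also possible. That would help covariance agreement, so it matters only if you go on to claim novelty, for which you would check distances to the nearest natural sequences.

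Expect generated and natural covariances to correlate strongly and lie near the diagonal, with close agreement across the five sets. The largest terms should be positive for residues marking the same subfamily and negative for residues marking different ones, with more relative scatter among weak terms. Independently shuffled columns will retain residue frequencies, but their covariances will collapse towards zero. This will show that the model captures the family's covariation, largely its subfamily structure, without establishing that those pairs are physical contacts.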